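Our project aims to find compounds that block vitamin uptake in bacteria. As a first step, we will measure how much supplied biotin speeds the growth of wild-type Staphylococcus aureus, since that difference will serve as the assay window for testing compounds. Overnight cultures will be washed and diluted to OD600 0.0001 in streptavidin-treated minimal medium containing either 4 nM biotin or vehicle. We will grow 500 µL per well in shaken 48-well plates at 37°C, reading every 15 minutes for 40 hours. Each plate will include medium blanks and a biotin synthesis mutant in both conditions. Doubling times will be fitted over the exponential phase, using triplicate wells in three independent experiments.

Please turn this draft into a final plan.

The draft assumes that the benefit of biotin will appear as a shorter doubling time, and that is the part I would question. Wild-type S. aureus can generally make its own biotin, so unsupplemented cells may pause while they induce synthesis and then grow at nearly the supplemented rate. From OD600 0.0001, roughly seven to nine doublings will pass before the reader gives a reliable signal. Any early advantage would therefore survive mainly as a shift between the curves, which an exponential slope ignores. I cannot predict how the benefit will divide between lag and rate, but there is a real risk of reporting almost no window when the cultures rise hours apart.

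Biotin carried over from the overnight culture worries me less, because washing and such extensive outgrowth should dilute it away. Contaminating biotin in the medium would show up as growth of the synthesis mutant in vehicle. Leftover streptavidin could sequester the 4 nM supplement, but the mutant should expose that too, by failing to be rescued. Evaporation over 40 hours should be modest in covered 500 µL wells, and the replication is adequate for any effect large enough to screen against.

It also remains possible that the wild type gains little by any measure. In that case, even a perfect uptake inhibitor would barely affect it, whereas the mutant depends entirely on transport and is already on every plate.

Before giving up on the wild type, though, I would ask whether its own synthesis keeps pace equally well under all growth conditions. Only trial with this bacterium could show which condition matters, and limited experimental evidence points to temperature as one. Supplied biotin can leave growth unchanged at 37°C yet speed it substantially at 30°C. Greater demand during membrane adaptation is a suggested but unproven cause. Not every laboratory sees the same pattern, so check it locally before relying on it.

Make 30°C the main condition, with a matching 37°C plate in each of the three experiments. Keep the medium, inoculum, biotin dose, controls and 40-hour run as drafted. Define the window as the difference in wild-type doubling time between vehicle and biotin, and also record time to a blank-corrected OD600 of 0.1 to capture any early advantage. Proceed to compounds at 30°C if the mutant grows only with biotin and the wild-type difference consistently exceeds the scatter between wells.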